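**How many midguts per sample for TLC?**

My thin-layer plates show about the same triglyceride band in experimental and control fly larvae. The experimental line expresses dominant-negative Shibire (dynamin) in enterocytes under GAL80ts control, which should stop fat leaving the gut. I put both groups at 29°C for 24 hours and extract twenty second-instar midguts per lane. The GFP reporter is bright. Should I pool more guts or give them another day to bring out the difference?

Inducing longer is the usual fix for a weak phenotype, but here it takes you further past the effect. Dynamin blockade fills enterocytes with droplets by about 6 hours, and most of that loading is gone by 24. One untested explanation is that lipid uptake also shuts down. Pooling more guts cannot recover lost triglyceride.

Repeat with a 6-hour shift for both genotypes. Since these timings come from images alone, confirm loading in Nile red-stained siblings. If you see few droplets, try 3 hours before trying anything longer.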